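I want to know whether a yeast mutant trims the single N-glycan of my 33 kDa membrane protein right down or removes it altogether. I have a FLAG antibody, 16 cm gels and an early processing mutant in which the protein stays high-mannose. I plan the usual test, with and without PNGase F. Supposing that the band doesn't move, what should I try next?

You would be interpreting a failure to see a change without knowing the smallest change you can see. Calculation won't supply that limit. Migration is only a proxy for mass, and very small modifications sometimes show, probably by altering conformation, charge or bound detergent.

In your case, a motionless band could have no sugar, a remnant whose loss goes unresolved, or a lone GlcNAc, which resists PNGase F. Calling it bare could turn trimming into complete removal. Yet abandoning blots because one sugar is only 0.6% of the mass could throw away a usable test.

The single GlcNAc left by Endo H can hold a protein like yours visibly above the PNGase F product. This isn't established for proteins generally, so use that pair to test your gel. Denature extract from the early processing mutant, trying 1% SDS at room temperature if boiling aggregates it. Split it into untreated, Endo H and PNGase F portions, add nonionic detergent before the PNGase F, and digest fully. Run the digests side by side, with your unknown next to the PNGase F lane, keeping the bands thin and evenly loaded.

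If the digests run together, go to mass spectrometry. If they separate reproducibly, an unknown level with the PNGase F product supports complete removal, and one slightly higher suggests that sugar remains.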